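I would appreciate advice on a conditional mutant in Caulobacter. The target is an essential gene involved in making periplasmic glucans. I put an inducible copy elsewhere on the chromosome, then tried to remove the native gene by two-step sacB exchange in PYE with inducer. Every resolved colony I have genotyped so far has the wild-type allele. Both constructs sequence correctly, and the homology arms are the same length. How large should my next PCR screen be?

Change the construction medium before you enlarge the screen. Equal arms predict about half deletions only if those cells survive, and recovery in PYE may be close to zero. OpgH depletion strains can fail to emerge in PYE despite growing well in it with inducer once built. Low osmolarity is the suspected cause, but the evidence is qualitative, so run a PYE attempt in parallel to check for your gene.

Restart from transformation at 30°C in M2G minimal medium with inducer. Keep that combination through recovery, integrant selection, outgrowth, sucrose counterselection and patching, since any of them could be the vulnerable stage. Give plates three to five days.

Genotype about 24 sucrose-resistant colonies that have lost the plasmid marker, using primers beyond the arms. The probability of missing a deletion present at frequency f is (1−f)^24, so another blank suggests less than about 12% and calls for checking the medium and complementation.

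Confirm that positives need inducer, and use M2G again whenever you add a construct to them.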